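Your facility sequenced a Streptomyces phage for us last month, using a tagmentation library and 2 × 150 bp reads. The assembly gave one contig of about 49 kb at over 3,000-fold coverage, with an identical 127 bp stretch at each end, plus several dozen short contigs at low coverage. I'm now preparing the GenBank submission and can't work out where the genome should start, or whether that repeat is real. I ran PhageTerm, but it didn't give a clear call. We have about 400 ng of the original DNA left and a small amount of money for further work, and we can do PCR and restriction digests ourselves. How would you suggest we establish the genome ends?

The 127 bp repeat is almost certainly an assembly artefact. It matches the largest k-mer commonly used by SPAdes, which leaves that overlap when a contig closes into a circle. Remove one copy and treat the current start as arbitrary. PhageTerm failed because tagmentation doesn't capture the physical ends, so more of the same reads won't help.

I'd predict the ends from relatives, then confirm them by Sanger sequencing:

- BLAST the genome and compare it with close relatives on PhagesDB. Many Streptomyces phages of this size have short 3′ cohesive overhangs, usually a little upstream of the terminase genes. Map your reads back and look for a sharp coverage dip there, or a block of raised coverage suggesting a true terminal repeat.

- Design outward-facing primers 150 to 250 bp inside each predicted end and sequence directly from phage DNA, requesting a GC-rich protocol. The traces should stop abruptly at the ends, often with an extra untemplated A.

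- Ligate about 20 ng of DNA, PCR across the junction with those primers, and sequence the product. Bases present there but missing from both run-off reads give you the 3′ overhang. PCR alone can't locate the ends.

- If the position is unclear, digest about 200 ng with an enzyme predicted to give a few well-separated bands. Heat to 75 to 80 °C for ten minutes, then chill half quickly and cool half slowly. Two bands that join on slow cooling indicate cohesive ends, while a faint extra fragment suggests headful packaging.

Direct Sanger reads can each need several hundred nanograms or more, so extract more DNA from a fresh lysate first. If that isn't possible or the ends remain unclear, spend the 400 ng on a ligation-based library and rerun PhageTerm.

For submission, start at the left physical end with the terminase genes reading rightwards. If the genome is circularly permuted, start at or just upstream of the small terminase gene and say so. The short contigs are probably host DNA or sequencing errors, and can be dropped after a quick BLAST.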